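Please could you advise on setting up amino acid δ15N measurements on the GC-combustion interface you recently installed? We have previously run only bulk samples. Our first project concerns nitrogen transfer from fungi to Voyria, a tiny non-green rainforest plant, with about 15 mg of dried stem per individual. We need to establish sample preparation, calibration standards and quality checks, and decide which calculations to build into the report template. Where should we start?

Start with standards and practice plant tissue. Hydrolyse 5 mg in 6 M HCl under nitrogen (110 °C, 20 hours), add norleucine, clean by cation exchange and prepare N-acetyl isopropyl esters. Reserve 2 mg of each Voyria for bulk analysis.

Check for leaks, establish the linear range and trap CO2 with liquid nitrogen, since it interferes at mass 28. Inject samples in triplicate, bracketing every two with an identically derivatised amino acid mixture of known, widely spread δ15N. Include a blank and plant control per batch, aiming for 1‰ or better, and verify Phe separation.

Report calibrated values, uncertainties and separate Glx and Phe offsets (hydrolysis merges Gln with Glu) from neighbouring green plants' stems and the fungus, so collect those too. Heavily colonised roots are a rough fungal proxy. Enrichment of both over green plants, and mainly Phe over the fungus, supports organic nitrogen transfer without proving it. Leave out trophic position, because Phe enrichment in fungus-fed plants can make Glx minus Phe look autotrophic.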